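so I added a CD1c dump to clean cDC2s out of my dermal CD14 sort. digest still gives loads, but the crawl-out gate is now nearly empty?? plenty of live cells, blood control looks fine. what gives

Your dump is most likely removing the cells you want. In healthy dermis, the CD14+ cells that crawl out are mainly CD1c+ and DC-like. The digest still gives plenty because it also contains CD1c-negative macrophages, which barely migrate, and blood monocytes are mostly CD1c-negative, so that control won't show the problem.

This split may not hold in every lab or in inflamed skin, so check your existing files by removing the dump gate and plotting CD14 against the dump channel on live, non-autofluorescent HLA-DR+ cells.

1. If the CD14+ cells are there and CD1c-low to positive, that's your answer. Give CD1c its own channel and gate in two dimensions, taking CD14+ CD1c+ cells and leaving the CD14-negative CD1c+ cDC2s. Include dim positives, as CD1c can slip in culture.
2. If they're also dump-positive in a crawl-out tube stained without CD1c, it's autofluorescence, spillover or another dump antibody. Set the gate on that tube rather than on blood, and check compensation.
3. If they're missing even without the dump, look at the crawl-out itself, since CD14 can fall in culture. Compare harvest time and medium with earlier preps.

For the next sort, collect CD14+ CD1c-negative and CD1c+ cells separately so you lose nothing, with a CD1c FMO for each prep. If you're comparing digest with crawl-out, use CD14+ CD1c+ cells from both, or subset differences will look like maturation. They're scarce, so pilot the yield. CD88 can help distinguish monocyte-derived cells from cDC2s, but test it on your preps first. If it's the macrophages you're after, stick with digestion.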